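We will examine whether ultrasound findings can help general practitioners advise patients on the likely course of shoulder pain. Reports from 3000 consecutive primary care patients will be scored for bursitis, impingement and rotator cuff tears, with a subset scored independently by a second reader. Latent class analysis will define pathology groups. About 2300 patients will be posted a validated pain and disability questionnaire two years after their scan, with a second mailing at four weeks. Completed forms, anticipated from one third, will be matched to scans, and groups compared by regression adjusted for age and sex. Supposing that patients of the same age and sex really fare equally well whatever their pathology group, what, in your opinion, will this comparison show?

The feature that most needs weighing is the response rate, since only about 770 of 2300 patients will contribute outcomes. Responders may well be older or in more pain than the rest, which would distort an estimate of how many patients recover overall. A comparison between groups is more robust. If patients with persistent pain reply more readily in every group, all the groups' scores shift together. If one group simply replies less often, its estimate becomes less precise. A spurious difference would require the link between symptoms and replying to vary by pathology group, and nothing in a uniform mailing two years after the scan suggests that it would to any important degree.

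Crude scores may differ, because cuff tears, for example, are commoner in older people, but suitable adjustment for age and sex deals with that.

The comparison should therefore show similar adjusted pain and disability across groups, with differences near zero and confidence intervals generally including it. An overall test would retain roughly the usual 5% chance of a false positive.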